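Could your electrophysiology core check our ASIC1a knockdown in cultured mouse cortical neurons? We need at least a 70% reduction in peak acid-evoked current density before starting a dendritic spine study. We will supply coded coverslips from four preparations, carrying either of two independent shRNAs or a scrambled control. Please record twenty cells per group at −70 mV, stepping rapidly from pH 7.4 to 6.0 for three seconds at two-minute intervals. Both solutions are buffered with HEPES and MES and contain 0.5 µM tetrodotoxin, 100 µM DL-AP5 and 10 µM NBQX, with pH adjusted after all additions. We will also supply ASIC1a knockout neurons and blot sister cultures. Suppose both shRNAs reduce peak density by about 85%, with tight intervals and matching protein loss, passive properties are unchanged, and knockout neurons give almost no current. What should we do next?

A smaller peak could reflect poorer recording as well as fewer channels. ASIC1a desensitises within seconds, so slow solution exchange blunts its response, and repeated acid pulses can run it down. But you are using rapid steps with two minutes for recovery, and coded coverslips prevent us from treating any group differently. Any rundown should affect the scrambled cells too. Series resistance error tends to reduce the largest currents most, which would make your knockdown look slightly weaker than it is. Unchanged passive properties also argue against leaky cells or a capacitance difference distorting the density.

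Does the current belong to ASIC1a? Acid affects other conductances, but your blockers suppress firing and fast glutamatergic transmission, and adjusting pH after adding them keeps the stimulus correct. More decisively, the knockout neurons give almost nothing in the same solutions. That leaves little room for a switching artefact or an unrelated channel to contribute to the peak.

A subtler possibility is that the remaining ASIC1a sits mainly in heteromers with ASIC2a, which need stronger acid to open. A step to pH 6.0 could then exaggerate the loss of channels. That would matter if the current had collapsed while the protein barely changed, but your blots show a matching loss. An off-target effect is similarly unconvincing, since two independent sequences would have to produce the same fall in both measurements by accident.

The cells come from four preparations, so those are your biological replicates, and the intervals should reflect that. Even so, an 85% reduction leaves 15% of the control current, and that remainder would have to double before you missed your criterion. With tight intervals and agreement between the shRNAs, an error that large is unlikely.

We can run the recordings as you describe. If they come out this way, I would be confident that the knockdown meets your requirement, and your next step should be to start the spine study with both shRNAs and the scrambled control.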